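A yeast geneticist would naturally assume that an intact plasmid, needing no repair, is a safe control for repair of a cut one. But a control carrying telomere repeats can give few or no colonies in Pif1 helicase mutants, probably because it is poorly established or maintained. Divide by a depressed count, and defective repair can look respectable.

A skin biologist makes a similar bet when shining ultraviolet light on one side of a mouse ear and comparing it with the other. Nobody knows why, but the deep skin on the shaded side loses melanin, inflating the apparent gain. Each investigator has divided by something that quietly fell.

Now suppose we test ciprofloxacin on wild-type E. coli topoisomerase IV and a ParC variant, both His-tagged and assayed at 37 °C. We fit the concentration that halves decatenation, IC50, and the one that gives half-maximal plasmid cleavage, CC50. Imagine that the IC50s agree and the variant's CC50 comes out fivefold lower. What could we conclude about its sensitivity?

Ask what "half-maximal" is half of. Each enzyme's own plateau stands where the control colonies and the shaded skin stood. Let it collapse, and a trace of cleavage counts as a full response. We would announce heightened sensitivity in an enzyme that the drug barely poisons. And you need one further fact: inhibition of catalysis can remain normal while trapping of broken DNA fails.

We could therefore conclude only that potency is retained. The geneticist can swap control plasmids, but we must measure our reference, because it holds the missing answer. Take both enzymes to saturating drug with matched protein and DNA, having checked drug-free activity. Quantify linear DNA as a percentage of input. Subtract each enzyme's own baseline, which can reach 10–15%, and compare the net plateaus in replicate. A markedly reduced plateau supports resistance despite the lower CC50, while "sensitive" requires that the height be preserved as well.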